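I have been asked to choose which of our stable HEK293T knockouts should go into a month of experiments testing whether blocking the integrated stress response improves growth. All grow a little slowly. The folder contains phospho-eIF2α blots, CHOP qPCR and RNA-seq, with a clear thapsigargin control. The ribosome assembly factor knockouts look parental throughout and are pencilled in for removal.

Ordinarily I would drop marker-negative lines, but chronic, weak activation can leave all those readouts flat, and thapsigargin only demonstrates detection of large responses. My shortlist therefore needs ATF4 translation measurements. I will introduce a red reporter behind ATF4's upstream open reading frames, with GFP on a separate, identical promoter, and run flow cytometry on four days. Knockouts stay if median red/GFP exceeds parental across clones, without falling GFP explaining it, and both the inhibitor ISRIB and gene re-expression reduce that excess. Whether growth improves remains a separate question.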